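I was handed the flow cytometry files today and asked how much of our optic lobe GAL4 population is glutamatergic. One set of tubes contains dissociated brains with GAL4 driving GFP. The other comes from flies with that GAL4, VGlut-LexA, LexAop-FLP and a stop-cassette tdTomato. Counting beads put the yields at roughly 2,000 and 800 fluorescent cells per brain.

I am tempted to write 40%, with 1,200 left over, but both figures assume that every red cell would have been counted as green. These genotypes use different reporters, so the intersection could include many outside cells. Beads cannot establish membership. I need to detect VGlut transcripts by in situ hybridisation in the GFP genotype, then divide double-positive cells by all GFP cells in each specimen. Meanwhile, I will report each yield with its genotype, spread and sample size, without a percentage or remainder.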